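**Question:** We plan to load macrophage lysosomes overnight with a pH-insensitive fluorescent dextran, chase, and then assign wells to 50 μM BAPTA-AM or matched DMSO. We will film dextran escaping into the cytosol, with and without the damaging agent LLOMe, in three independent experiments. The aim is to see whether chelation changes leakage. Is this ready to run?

**Best answer:** Solvent effects on membranes would be a common objection, but your DMSO is matched.

You are reading a broad treatment through a proxy, which misleads if cells must work to produce the signal and the treatment alters that work. Gut organoids from microbially colonised animals, for example, can stain brighter with calcein, possibly because they activate more dye. Likewise, BAPTA-AM can stop galectin-8 from reaching damaged phagosomes, mimicking protection.

That error needs a step between hole and signal for the chelator to block. Your dextran is already fluorescent, is in place before treatment, and leaves by diffusion. Nothing has to be recruited. Run it as written, and compare LLOMe-induced release between the arms within each experiment.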